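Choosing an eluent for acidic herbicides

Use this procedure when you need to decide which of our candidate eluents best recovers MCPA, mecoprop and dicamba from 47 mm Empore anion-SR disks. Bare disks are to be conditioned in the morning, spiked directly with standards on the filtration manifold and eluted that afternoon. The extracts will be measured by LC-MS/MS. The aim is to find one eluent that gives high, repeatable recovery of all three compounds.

Bare disks can start to lose strength after about a week in river water, going by anecdotal laboratory experience. That is one reason to cover passive samplers with a 0.2 µm polyethersulphone membrane. These disks meet only standards and reagents and are finished within a day, so the concern does not apply and an ordinary recovery test is right.

1. Take four disks per eluent from one lot, three for spiking and one as a blank. A single lot keeps manufacturing differences out of the comparison.
2. Condition them all according to the manufacturer's instructions. Keep them wet until loading, because drying at this stage can make retention uneven.
3. Apply the same known mass of each herbicide to every test disk in a small volume of reagent water, and draw it through slowly. Give the blanks water alone, so that they reveal contamination.
4. Save the liquid that passes through. Analysing it distinguishes poor retention from poor elution.
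5. Dry each disk under vacuum for the same time, since leftover water changes the eluent's composition.
6. Elute with equal volumes and soaking times, so that only the eluent differs. Collect a second portion separately to see whether the first left any herbicide behind.
7. Bring the extracts to the same volume and solvent composition, add internal standard and measure against matching calibration standards. This prevents a difference in instrument response from passing for a difference in recovery.
8. Calculate percentage recovery as 100 × (mass found − mass in blank) / mass added. Work out the mean and standard deviation for each compound and eluent, because consistency matters as well as yield.

Run the test with bare disks as planned, and adopt the eluent that recovers all three herbicides well with acceptable scatter.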